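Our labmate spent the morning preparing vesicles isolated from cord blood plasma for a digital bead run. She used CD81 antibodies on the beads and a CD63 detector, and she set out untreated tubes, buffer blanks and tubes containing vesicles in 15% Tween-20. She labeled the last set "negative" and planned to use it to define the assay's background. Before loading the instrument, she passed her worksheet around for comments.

Her antibody pair requires only that CD81 and CD63 remain on the same piece of membrane. Tween-20 probably creates more such pieces, so her "negative" tubes could read two to three times higher than the untreated ones.

She should replace them with detergent-free aliquots sonicated, with cooling, for roughly 20 minutes. At equal input, their blank-corrected signal divided by the blank-corrected untreated signal should be close to zero. That duration rests on little evidence, so she should verify it with a series spanning 0 to 30 minutes on her sonicator.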